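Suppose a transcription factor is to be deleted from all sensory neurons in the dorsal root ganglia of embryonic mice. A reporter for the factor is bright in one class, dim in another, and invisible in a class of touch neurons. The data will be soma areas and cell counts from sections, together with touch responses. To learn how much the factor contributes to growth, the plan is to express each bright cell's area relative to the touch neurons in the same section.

Begin with how a cell gets its label. If it expresses an amount x of the factor, and the reporter becomes visible at a threshold T, a dark cell tells us only that x < T at the time of observation. It could still contain a little, have expressed it earlier, or depend on neighbors that do.

Now let deletion multiply the size of bright cells by b and that of dark cells by d. The planned comparison gives

(knockout bright/dark) ÷ (control bright/dark) = b/d.

This equals b only when d = 1. If both classes shrink in proportion, the effect vanishes from the ratio. In mouse retina, supposedly Brn3b-negative M1 cells do shrink along with their positive neighbors after embryonic Brn3b deletion. For these ganglia, neither a change nor its direction is established, so d must be measured.

That requirement sets the design. Label the touch neurons independently of the factor, count them, and compare their morphology between genotypes at matched spinal levels. Estimate d as mean knockout area divided by mean control area, and obtain b separately in the same way.

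Next replace the threshold with a measurement of x. Run in situ hybridization on both genotypes in one batch and quantify each labeled cell. Knockout signal consists of background plus any transcript from unexcised alleles, so confirm deletion before using it as the baseline. If most control cells exceed it, call them low-expressing and test dependence by deleting the factor only in them. If some exceed it, treat the class as possibly mixed. If none do, call expression undetected and consider indirect or earlier action for any phenotype.

A pass or fail touch test imposes another threshold, so measure response reliability across a range of forces. Then drop the within-section ratio and report b, d and the response curves against control littermates.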